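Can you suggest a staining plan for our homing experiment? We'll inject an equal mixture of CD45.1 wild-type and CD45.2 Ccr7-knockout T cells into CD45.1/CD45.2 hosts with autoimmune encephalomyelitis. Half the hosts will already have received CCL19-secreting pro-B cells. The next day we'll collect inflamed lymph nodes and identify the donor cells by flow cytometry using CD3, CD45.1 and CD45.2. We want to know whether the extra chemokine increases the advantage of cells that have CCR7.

In such nodes, bound CCL19 masks CCR7 and dims its antibody staining, and brief acid washing largely removes the difference from controls. Results differ between labs, so anyone staining CCR7 there should check paired washed and unwashed aliquots. You identify cells by congenic markers, however, and neither masking nor internalization of CCR7 changes those labels.

Stain normally, gate live single CD3+ cells, and exclude the double-positive host cells. For each mouse, divide the wild-type-to-knockout ratio in the node by the ratio in the injected mixture. Compare that homing index between your two host groups.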